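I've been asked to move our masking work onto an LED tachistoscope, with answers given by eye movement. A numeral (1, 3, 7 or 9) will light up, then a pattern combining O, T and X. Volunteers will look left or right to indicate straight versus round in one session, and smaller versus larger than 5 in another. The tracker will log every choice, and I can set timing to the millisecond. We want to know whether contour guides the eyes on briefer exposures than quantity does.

Precise timing won't make the numerals equally visible. With experienced observers, this mask is known to hide 1 and 7 better than 3 and 9, and the judgement grouping them typically beats the one splitting them. I should expect that on the new rig and check for it. People probably choose "straight" when they see nothing, though contour could also need less information. Neither average calibration nor switching to d′ deals with the advantage.

My steps will be these.

1. I'll add a present/absent task on the same numerals, leaving half its trials blank.

2. I'll run all three tasks at about seven target-to-mask onset intervals, starting with 8 to 100 ms and adjusting until they span chance to ceiling. About 100 trials per task per interval means roughly three hours a person, plus tracker setup.

3. I'll confirm that accuracy rises with interval. U-shaped masking would call for a different curve.

4. I'll write the probability of seeing an item as s = 1−exp(−(interval/α)^β). This is the step that matters most: each numeral has its own α, held the same in all tasks. Blanks have a separate α for seeing absence, and one β serves throughout.

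5. I'll predict accuracy as s + (1−s)g, with one guessing rate per task. If someone guesses "straight" with probability q, then g is q for 1 and 7, and 1−q for 3 and 9. The other tasks work likewise.

6. I'll fit each volunteer's hit and false-alarm rates, then refit with one α per task in place of the item values, keeping the other parameters.

7. I'll compare the fits by AICc.

Adjusting LED brightness to equalise detection is tempting, but that remedy is unproven and brightness could become a category cue, so I'll stay with modelling. Even a win for the item model cannot exclude an extra task effect. If it scores over 10 lower, I'll tell the group that the gap needn't mean contour is processed sooner. If it doesn't, I'll present the gap without assigning a cause.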